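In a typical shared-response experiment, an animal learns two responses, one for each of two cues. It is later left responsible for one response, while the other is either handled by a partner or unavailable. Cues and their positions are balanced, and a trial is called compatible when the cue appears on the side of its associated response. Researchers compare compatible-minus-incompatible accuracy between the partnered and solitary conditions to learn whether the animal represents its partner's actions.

Confirm selective withholding before interpreting a solitary zero. Let H be the probability of responding to the animal's own cue, and F that of responding to the other. Half the trials require action and half require waiting, so accuracy = H/2 + (1 − F)/2.

Two-choice training rewards only action, which can leave H = F = 1. Accuracy is then 1/2 at each compatibility level, and the difference is zero whatever the animal represents.

If so, train go/no-go until H clearly exceeds F, and measure again. An effect may then appear with no partner, although the evidence is mixed and you should test it in your subjects.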